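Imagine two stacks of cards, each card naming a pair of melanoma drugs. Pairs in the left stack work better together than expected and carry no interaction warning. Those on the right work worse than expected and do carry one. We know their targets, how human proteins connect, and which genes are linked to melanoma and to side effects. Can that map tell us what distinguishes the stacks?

You might bet that the right stack lies closer to toxicity genes. By raw shortest paths, the left usually does, and it is closer to melanoma genes too. So proximity is no verdict on danger.

Now release a random walker from both drugs' targets, sending it back with probability one half at each step. Rank the other genes by long-run visits, keep those above the elbow, and test each gene set for enrichment toward the top. Typically, the left stack favors disease genes, while the right favors general toxicity and liver injury genes. Remember the exceptions, though: heart and nerve toxicity may still run backward.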